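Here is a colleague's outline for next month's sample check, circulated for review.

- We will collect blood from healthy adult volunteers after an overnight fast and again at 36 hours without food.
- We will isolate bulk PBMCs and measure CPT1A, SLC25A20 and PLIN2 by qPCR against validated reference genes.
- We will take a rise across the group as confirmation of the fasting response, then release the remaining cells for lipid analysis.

The marker choice is sound. These three PPARα targets can mislead when they are carried over to mouse PBMCs. In young male C57BL/6 mice deprived of food for 24 hours, Cpt1a and Slc25a20 fail to rise clearly and Plin2 declines, so insisting on induction would reject good material. A mouse project would look for lower Srebf1, Insig1 and Scd1 and, because laboratories report differing results, would first try both panels on its own paired fed and fasted samples.

This outline, however, concerns healthy adult people. In their PBMCs, all three proposed transcripts are higher after 36 hours than after an overnight fast, which is exactly the comparison planned. Whatever accounts for the mouse pattern, it gives no reason to alter this assay or add a second panel.

Normalize each sample to the reference genes, express each volunteer's later value relative to the overnight one, and assess the paired changes across the group. Go ahead as written, and release the cells for lipid analysis once the rise is confirmed.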